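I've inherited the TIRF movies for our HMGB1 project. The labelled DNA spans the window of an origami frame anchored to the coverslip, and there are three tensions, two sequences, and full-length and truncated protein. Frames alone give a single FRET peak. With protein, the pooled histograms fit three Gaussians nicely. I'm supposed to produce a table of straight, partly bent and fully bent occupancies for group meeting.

Before I write "partly bent", what supports it? Bare frames only tell me that the middle peak needs protein. It might need the frame too, and using a camera doesn't remove that possibility.

So my first job is to tether the same labelled duplex without a frame and image it with and without HMGB1, keeping buffer, concentrations and trace selection identical. That also locates the straight and bent peaks for each sequence and protein. I want a slack frame too, to separate carrier from tension.

If the middle density is missing on the duplex but persists across all the frames with protein, I'll call it background. I'll estimate its area from normalised histograms with well-separated outer peaks and hold that fixed. Dropping it could distort its neighbours, and floating it could swallow their signal. My table then has two states, with f = A_bent/(A_bent + A_straight). I'll inspect residuals, vary the fixed area and report it separately.

If the duplex shows it too, or it tracks tension, I'll leave it free and examine dye effects, exchange or a true intermediate.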